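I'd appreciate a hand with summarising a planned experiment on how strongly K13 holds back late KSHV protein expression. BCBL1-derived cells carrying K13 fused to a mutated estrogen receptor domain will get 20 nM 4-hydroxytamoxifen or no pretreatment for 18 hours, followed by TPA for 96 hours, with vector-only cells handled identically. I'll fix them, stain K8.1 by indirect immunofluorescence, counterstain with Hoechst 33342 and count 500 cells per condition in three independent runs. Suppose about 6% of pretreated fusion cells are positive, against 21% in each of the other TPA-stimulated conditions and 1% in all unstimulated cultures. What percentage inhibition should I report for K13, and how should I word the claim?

Besides activating the fusion, 4-hydroxytamoxifen could act on other cellular targets. Tamoxifen compounds can inhibit protein kinase C, through which TPA works, so the drug could in principle mimic K13. That inhibition generally needs micromolar concentrations, roughly a hundredfold or more above 20 nM. More decisively, pretreated vector cells still reach 21%, so neither the drug nor its solvent explains a fall to 6%.

The attached receptor domain might also leave K13 partly active without ligand, or otherwise alter inducibility. Yet fusion cells without pretreatment match vector cells at 21%, so any such effect is too small to shift the baseline. TPA, fixation, antibodies and Hoechst are common to the stimulated conditions, and the matching controls give no reason to suspect unequal detection.

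Subtracting the 1% unstimulated background leaves an induced response of 5 percentage points with active K13 and 20 without it. Inhibition is therefore 1 − 5/20, or 75%, whereas the uncorrected frequencies give 71%.

The figure to report is about 75%, with the correction stated. Suitable wording is: “Activation of the K13 fusion with 4-hydroxytamoxifen reduced the proportion of K8.1-positive cells after 96 hours of TPA from 21% to 6%, an inhibition of approximately 75% after subtraction of the 1% unstimulated background. The drug had no effect in vector-only cells.” This describes how many cells express a late protein, and leaves open which stage of reactivation K13 blocks.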